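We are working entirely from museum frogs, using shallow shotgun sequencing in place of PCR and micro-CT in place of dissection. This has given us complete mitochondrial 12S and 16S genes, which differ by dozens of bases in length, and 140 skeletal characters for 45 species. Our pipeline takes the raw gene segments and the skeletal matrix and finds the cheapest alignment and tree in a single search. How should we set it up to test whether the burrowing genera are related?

Restrict what the pipeline may realign. However the sequences were obtained, a joint search can shuffle bases to match skeletal resemblance, erasing genetic evidence against a burrowing clade. Equal weighting does not prevent this.

Use mitochondrial rRNA folding models to identify positions homologous across all your frogs, and freeze those columns with their gaps. Let the program optimize only variable loops and unstable stems, each region separately. Expansions of different helices belong in different fragments.

This approach has had little testing, so rerun without the skeletons and see whether the burrowers separate and the implied alignment changes.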